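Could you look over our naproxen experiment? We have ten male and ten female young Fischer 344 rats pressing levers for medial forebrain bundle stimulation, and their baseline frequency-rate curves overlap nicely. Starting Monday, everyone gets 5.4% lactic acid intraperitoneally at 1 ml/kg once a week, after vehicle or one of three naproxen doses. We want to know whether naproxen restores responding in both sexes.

Don't give the females 5.4%. Despite matching baselines, one injection can nearly abolish their responding and leave it depressed for two weeks or longer, spoiling subsequent tests. Pilot ascending concentrations in each sex, and choose those producing similar, partial drops in maximal rate. Expect females to need about a third as much, around 1.8% versus 5.4% in males. Retest each rat only after it regains its original baseline, and analyze the sexes separately. Evidence on recovery is thin and laboratories disagree about the sex difference, so let your pilot decide.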